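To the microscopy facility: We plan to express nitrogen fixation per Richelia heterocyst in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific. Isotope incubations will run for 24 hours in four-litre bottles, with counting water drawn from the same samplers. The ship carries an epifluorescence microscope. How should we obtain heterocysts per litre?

Reply: Patchiness is the usual worry, but your rates and counts will come from the same water. Our concern is that the customary count recognises its target by a single trait, and any version lacking that trait drops out of the total. Short PCR targets likewise undercount papillomavirus integration, because they register only breaks that interrupt their own stretch of DNA.

Here the trait is orange fluorescence on a filter. Missed heterocysts would shrink your denominator and inflate the rate per heterocyst.

In these blooms Richelia can glow red like the host's chloroplasts and be invisible on filters, even when nearly every host carries it. Use filters of known volumes to count hosts. At each station, gently net live cells, count them on glass, and crush them slightly under the coverslip. Score trichomes with terminal heterocysts, whether red or orange. Multiply hosts per litre by the fraction occupied and by mean heterocysts per occupied host.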